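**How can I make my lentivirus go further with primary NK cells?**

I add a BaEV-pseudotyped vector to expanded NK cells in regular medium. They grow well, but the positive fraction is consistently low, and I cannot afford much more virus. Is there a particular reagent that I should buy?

Buy methylcellulose, roughly 56 kDa. Regular medium is too runny for efficient transduction, and thickening it to about 3 centipoise can give around five times as many positive cells without evident toxicity. Calibrate the concentration with a viscometer at 37°C, allowing for the cell and vector volumes, because going thicker reduces the benefit. Transduce for 24 hours, then wash. Skip commercial enhancers, which do less and add nothing extra. Keep BaEV, since NK cells have little receptor for VSV-G. Evidence is still limited, so compare with unthickened wells around day nine.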